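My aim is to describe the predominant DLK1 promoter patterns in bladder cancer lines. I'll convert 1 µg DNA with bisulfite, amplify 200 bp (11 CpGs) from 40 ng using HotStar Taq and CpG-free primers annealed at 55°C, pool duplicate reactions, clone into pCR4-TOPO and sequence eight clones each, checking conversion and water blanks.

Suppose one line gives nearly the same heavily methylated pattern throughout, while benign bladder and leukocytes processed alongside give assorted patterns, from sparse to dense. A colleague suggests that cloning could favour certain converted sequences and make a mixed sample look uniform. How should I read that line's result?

Read it as a line whose predominant DLK1 promoter pattern is heavily methylated. For cloning to manufacture that uniformity, it would have to favour one version of the insert strongly. Yet the same primers and vector recovered sparse through dense patterns from benign bladder and leukocytes, so any preference is too weak to explain it. Uniformity is also unsurprising in a clonally derived cancer line.

If only half the molecules were heavily methylated, drawing eight out of eight would happen about once in 256 attempts. A minority of 10–20% could easily go unsampled, but that leaves the predominant pattern unchanged. Report dense, largely uniform methylation across these 11 CpGs in eight clones.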